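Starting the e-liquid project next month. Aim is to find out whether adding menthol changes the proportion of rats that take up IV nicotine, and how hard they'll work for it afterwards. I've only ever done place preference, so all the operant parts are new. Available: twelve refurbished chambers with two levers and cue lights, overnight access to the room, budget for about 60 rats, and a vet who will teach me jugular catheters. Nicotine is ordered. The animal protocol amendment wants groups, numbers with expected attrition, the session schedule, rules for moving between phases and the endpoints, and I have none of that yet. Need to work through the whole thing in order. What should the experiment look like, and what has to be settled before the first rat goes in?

I would compare nicotine alone with nicotine plus menthol, 24 rats each, balanced for sex, with six per saline control (with and without menthol) on identical cues and schedules. Expect about 20% attrition. Roughly 19 per nicotine group detects only differences of around 40 percentage points in acquisition, so make infusions your primary endpoint, with proportion acquiring and breakpoint secondary.

Settle the menthol route first. Presession injection, around 5 mg/kg intraperitoneally, tests pharmacology, while oral delivery with each infusion tests its role as a flavour cue. I'd start with injection, giving everyone else vehicle.

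Allow a week each for acclimation and surgical recovery, and flush daily with heparinized saline. Give 0.03 mg/kg nicotine per infusion (free base, pH 7.4) with a cue light and 20-second timeout, without food pretraining. Run two-hour dark-phase sessions in balanced cohorts: ten at FR1 (one press per infusion), three at FR2, five at FR5, then three on progressive ratio. Overnight sessions suit intake questions but limit you to twelve rats at once.

Advance every patent rat on schedule. Score acquisition over rolling three-session windows at FR1 and FR2, as at least 2:1 active:inactive pressing plus mean infusions above the upper 95% confidence limit of the matching saline mean, since rats also press without drug. Busy rats may discriminate only when nicotine costs more, so count those failing just the 2:1 rule as late acquirers if they meet it over the last three FR5 sessions, even if intake falls. Report results with and without them, and score the saline rats too to gauge false positives. Exclude only for failed propofol patency tests, equipment faults or humane endpoints agreed with your vet.

Before starting, calibrate every pump and pilot surgery and dosing in a few extra rats.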